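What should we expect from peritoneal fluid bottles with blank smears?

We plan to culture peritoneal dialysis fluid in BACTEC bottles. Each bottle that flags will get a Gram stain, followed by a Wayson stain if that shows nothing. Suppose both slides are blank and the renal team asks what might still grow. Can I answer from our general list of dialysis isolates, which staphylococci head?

Best answer: A bottle reaches that category only after its contents escape two stains, so any growth has been selected for being hard to see. Your general list ignores that selection.

The effect is known in adult blood cultured in BACTEC FX bottles. There, both stains miss Candida albicans at least a tenth of the time, but Staphylococcus aureus about once in a hundred or less. Most doubly blank cultures grow nothing, yet roughly half the isolates recovered are yeasts, nearly all C. albicans. Those proportions are unproven for dialysis fluid, so use them as a starting point and check locally.

Take at least a year of flagged fluids. For each species, count isolates seen on Gram, seen only on Wayson and missed by both. Compare its share of the double misses with its share of all positives, then repeat the count by patient episode so that repeat samples cannot dominate.

Meanwhile, subculture every such bottle, return it to the instrument and tell the renal team that Candida remains possible.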